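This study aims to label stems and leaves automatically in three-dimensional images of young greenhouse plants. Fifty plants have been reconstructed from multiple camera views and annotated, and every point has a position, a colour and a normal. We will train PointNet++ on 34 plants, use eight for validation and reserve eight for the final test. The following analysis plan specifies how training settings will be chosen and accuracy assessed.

The main setting to be tuned is coordinate jitter, over a range that deliberately exceeds any plausible measurement error. With so few plants, realistic noise may leave overfitting untouched. Noise of about 4-11% of plant height smears organs visibly but can raise stem F1 by something like 15 points, probably by shifting reliance onto colour and normals.

After scaling plants to unit height and calculating normals, we will replace each training coordinate x with x + σz at every load, where z is an independent standard normal draw. Clipping will be disabled. Colours, normals, labels and evaluation clouds will stay unchanged.

Candidates will be σ = 0, 0.02, 0.04, 0.08 and 0.12, with larger values added if performance is still rising. None will be excluded for its appearance. We will select within the plateau of validation stem F1, averaged over three seeds, and check that held-out loss has stopped climbing.

All runs will share fresh subsampling and rotation about the vertical, which may reduce jitter's added benefit. Because support for heavy jitter is limited, the final test will compare our selection against σ = 0.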